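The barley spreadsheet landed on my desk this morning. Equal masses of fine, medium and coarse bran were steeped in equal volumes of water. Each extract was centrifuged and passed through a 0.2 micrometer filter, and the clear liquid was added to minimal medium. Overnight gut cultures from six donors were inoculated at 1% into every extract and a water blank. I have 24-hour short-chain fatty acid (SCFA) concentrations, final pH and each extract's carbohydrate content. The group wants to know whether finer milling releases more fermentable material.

Solid particles in a gut culture can raise SCFA modestly without supplying any food. Finer ones tend to do more, and this can persist through 24 hours in 5% glucose. When cultures contain solids of different sizes, I therefore want inert beads of several sizes and masses, in medium with fermentable carbon, before crediting nutrient access. Not every lab sees the effect, so it has to be checked in the system at hand.

Here, though, the bran never entered the cultures. It was spun down and filtered out, and the communities received only liquid. Anything carried over in a donor's inoculum went equally into all that donor's tubes. There is no difference in particles for beads to imitate, so the ordinary analysis will do.

1. I will check the calibration standards and confirm that each donor has all three extracts and a blank.
2. I will sum acetate, propionate and butyrate for each tube, average any technical replicates, and subtract that donor's blank.
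3. I will fit net SCFA ~ milling grade + (1 | donor), which keeps differences between people from obscuring the comparison, and inspect the residuals.
4. I will estimate the fine-minus-coarse difference with its confidence interval, and see whether the medium grade falls between them.
5. I will plot net SCFA against the carbohydrate supplied. I will also look at final pH, since strong acidification could cap production and compress the differences.

If the finer bran's extract contains more carbohydrate and yields more SCFA, I will report that finer milling releases more water-extractable fermentable material under these steeping conditions. If the interval spans zero, I will report how large a difference remains plausible. Either way, I can write this up from the data I already have.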